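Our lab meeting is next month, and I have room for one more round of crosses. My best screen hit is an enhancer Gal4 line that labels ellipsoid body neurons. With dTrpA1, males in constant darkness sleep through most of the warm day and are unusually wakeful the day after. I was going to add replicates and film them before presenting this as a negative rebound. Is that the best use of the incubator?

Spend the round on tsh-Gal80. Enhancer lines often include ventral nerve cord neurons, and these could explain the wakefulness even if the sleep comes from the brain. Filming helps establish sleep, but neither films nor replicates reveal which cells drive each phase.

Make experimental, driver-only and effector-only males, each with and without tsh-Gal80. Monitor them together in darkness through a 22°C baseline, 24 hours at 29°C and at least one recovery day. Meanwhile, check GFP at matched settings for loss of cord signal and retained ellipsoid body labelling.

Score the warm day and the following day independently as experimental change from baseline minus control change. For each, test the interaction with Gal80.

Should equally strong sleep now end without extra wakefulness, present a brain sleep effect and an aftereffect requiring tsh-expressing cells. Weaker sleep would leave that unclear. Keeping both phases leaves homeostasis open, whereas losing both means the ellipsoid body alone cannot be credited. The precedent is a single driver, so wait for your result before choosing a title.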